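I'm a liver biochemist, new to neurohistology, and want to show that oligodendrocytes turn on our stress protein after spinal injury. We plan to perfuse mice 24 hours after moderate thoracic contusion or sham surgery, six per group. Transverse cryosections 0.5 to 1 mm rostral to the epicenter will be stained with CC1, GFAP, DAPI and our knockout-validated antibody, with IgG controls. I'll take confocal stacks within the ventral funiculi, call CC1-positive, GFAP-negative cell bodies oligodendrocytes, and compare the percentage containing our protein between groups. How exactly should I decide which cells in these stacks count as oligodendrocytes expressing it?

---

CC1 can label some astrocytes, but the GFAP exclusion handles much of that in white matter. Knockout validation and IgG controls make nonspecific staining a smaller worry. What neither establishes is that a round, stained profile is actually a cell body.

That matters this close to a contusion. By 24 hours, damaged axons in the ventral funiculi have swollen into bulbs that can match or exceed an oligodendrocyte in size. Cut transversely, they are round and GFAP-negative, and they accumulate many proteins because transport has stalled. They could contain the stress protein quite genuinely, while showing CC1 signal themselves or being bordered by CC1-positive cytoplasm. With a neighboring nucleus superimposed in a projection, one would look like a newly expressing oligodendrocyte. Shams would have almost none, so the error would mimic the hoped-for induction. I am confident that swellings will be present, though less sure how strongly they will stain.

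Conversely, injured oligodendrocytes may lose CC1 or die, shrinking the denominator, so the percentage should be reported with the cell density.

I would therefore start from nuclei, working on coded stacks with the stress protein channel hidden. A cell qualifies only if an intact DAPI nucleus lies inside its own CC1-positive, GFAP-negative cytoplasm through consecutive optical slices and in orthogonal views. Profiles with no nucleus, a nucleus merely touching the edge, or a nucleus cut off by the stack boundary are excluded. I would then reveal the protein channel and call a cell positive only when signal within that nucleus or its immediate cytoplasm exceeds a fixed threshold set from injured control-stained tissue. Signal in an adjacent swelling does not count.

As a check, I would stain neighboring sections for CC1, the protein and DAPI together with amyloid precursor protein or neurofilament, confirming that the rule rejects swollen axons. Then compare the percentage of these verified, nucleated oligodendrocytes that are positive, with each mouse contributing one value.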